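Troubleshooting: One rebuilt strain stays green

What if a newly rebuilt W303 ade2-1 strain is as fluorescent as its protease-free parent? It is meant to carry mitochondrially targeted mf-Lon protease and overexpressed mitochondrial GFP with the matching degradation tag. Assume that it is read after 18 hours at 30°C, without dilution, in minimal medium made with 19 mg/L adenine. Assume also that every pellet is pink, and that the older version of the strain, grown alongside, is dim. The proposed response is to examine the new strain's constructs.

The pink pellets show that these ade2-1 cells have run short of adenine. That matters because, in W303 ade2-1, working mf-Lon leaves the overexpressed reporter visibly intact during exponential growth or in adenine-rich medium. Your cultures are past that stage, and the dim older strain confirms that the conditions allow depletion. Suspecting the new strain is therefore correct.

1. Confirm by PCR that the protease cassette is present at the intended site.
2. Sequence its promoter, mitochondrial targeting region and coding region.
3. Sequence the end of the GFP gene to confirm that the tag is intact, in frame and not preceded by a stop codon.
4. Check protease expression, using the older strain as the positive control.

Repair whichever part is faulty, or pick an independent transformant if that is quicker. Keep the medium and the 18-hour schedule as they are, and accept a replacement when most of its cells lose most of their fluorescence.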